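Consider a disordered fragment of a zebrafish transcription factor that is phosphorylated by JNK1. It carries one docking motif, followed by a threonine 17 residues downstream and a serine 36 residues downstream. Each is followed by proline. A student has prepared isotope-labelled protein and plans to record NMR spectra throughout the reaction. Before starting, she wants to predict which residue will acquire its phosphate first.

Proximity to the docked kinase suggests the threonine, but distance matters little from about 13 to 43 residues downstream. To predict order, first check orientation, since upstream sites react very slowly. Next compare acceptors, since JNK1 favours serine. Finally, consider the flanking residues, which can override that preference. With similarly efficient flanks, the distant serine should lead.

These rules rest mainly on one scaffold, and results differ between laboratories. Test them by fitting each site's occupancy to p(t) = 1 − exp(−kt), before and after exchanging the two acceptors.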